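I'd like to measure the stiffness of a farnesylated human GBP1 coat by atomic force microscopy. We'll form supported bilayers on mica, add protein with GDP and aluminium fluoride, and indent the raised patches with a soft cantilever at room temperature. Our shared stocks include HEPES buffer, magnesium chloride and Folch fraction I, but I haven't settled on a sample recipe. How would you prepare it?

Consider how you'll know what a raised patch is. When a protein can build large structures in solution as well as on a membrane, some may settle or stick at defects, and height alone won't tell you their origin. GBP1 can bury its farnesyl groups inside its own polymers, so you could indent those and publish their stiffness as that of a coat.

On liposomes, the lipid mixture can decide the matter. Folch fraction I can yield mainly free discs and stacks, even when made more anionic with 10% phosphatidylserine or PI(4,5)P2. Brain polar lipid extract gives stable coats, and adding 25% cholesterol to Folch restores binding. This has no established explanation and isn't consistent across laboratories. Whether it carries over to a flat bilayer is something you'll have to test.

Order polar extract and qualify it first as 100 nm vesicles at 0.5 mg/ml. Use 10 µM protein, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF with magnesium for 10–15 minutes, and look for increased protein-to-lipid FRET together with fringed vesicles in negative stain. Then spread that batch on mica, and scan a lipid-free reaction separately to learn what deposited polymers look like. The discs are about 59 nm wide before tip broadening. Indent only layers that lie on intact bilayer and differ clearly from that control.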